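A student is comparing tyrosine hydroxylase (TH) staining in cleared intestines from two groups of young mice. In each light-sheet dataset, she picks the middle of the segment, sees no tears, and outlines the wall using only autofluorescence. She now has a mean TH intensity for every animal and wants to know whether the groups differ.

**1. What must she establish before comparing the means?**

She must show that every region contains the full wall. Muscle can detach together with the richly innervated myenteric plexus, leaving no obvious tear. That reduces total signal and probably the mean. Blinded to group, she should reconstruct whole segments as 3D surfaces from both channels, search all sides for exposed submucosa, and confirm doubtful areas in slices. Only wall with both myenteric and submucosal plexuses complete qualifies. Faint staining alone is no reason for exclusion.

**2. What might her outlines have wrongly included?**

Very bright axon bundles from the mesentery can lie against the wall, unnoticed while TH is hidden, and raise the mean. She should display TH and remove them according to their path from outside. Thresholding them away could delete plexus too.

**3. How should she obtain and check the new values?**

After excluding lumen and mucosa, she calculates mean = summed original TH in the mask / mask volume. These exclusions rest mainly on anatomical reasoning, so she should compare old and new values, vary the trimming slightly, and compare excluded fractions between groups.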